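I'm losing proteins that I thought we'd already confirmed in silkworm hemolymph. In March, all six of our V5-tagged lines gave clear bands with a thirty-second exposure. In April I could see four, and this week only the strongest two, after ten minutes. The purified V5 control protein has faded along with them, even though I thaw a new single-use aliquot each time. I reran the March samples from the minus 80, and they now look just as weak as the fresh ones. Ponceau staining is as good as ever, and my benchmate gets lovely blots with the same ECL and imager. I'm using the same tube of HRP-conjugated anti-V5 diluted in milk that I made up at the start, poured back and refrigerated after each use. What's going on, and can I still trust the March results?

Your reused antibody has almost certainly died. HRP conjugates lose activity over weeks in milk, and each blot depletes them further. The fading control points to detection, while the Ponceau and your benchmate's blots clear the transfer, ECL and imager.

Make a fresh dilution from stock, without azide, which inhibits HRP, and discard it after use. Blot the March and new samples beside the V5 control, or reprobe this week's membrane for a quicker answer. If the control stays weak, replace the stock.

Yes, you can trust March as evidence that all six proteins were present, since the antibody was fresh then. Just don't compare intensities across dates, and repeat any later blots you need, with an untagged hemolymph lane to confirm specificity.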